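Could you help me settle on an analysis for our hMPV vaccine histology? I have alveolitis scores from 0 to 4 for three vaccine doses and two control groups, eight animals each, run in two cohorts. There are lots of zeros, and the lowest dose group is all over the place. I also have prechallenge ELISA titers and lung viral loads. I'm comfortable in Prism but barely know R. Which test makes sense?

I'd use Kruskal-Wallis with Dunn's comparisons in Prism, provided the cohorts look alike. It suits ordinal scores and corrects for ties, although all those zeros will cost you power.

1. Plot one score per animal, with medians and a different symbol for each cohort. Check that every group appears in both cohorts and that the controls behaved similarly.
2. Compare only each dose against the mock-vaccinated, challenged group, giving three adjusted comparisons. If your other control is a positive control for enhanced disease, test it against mock separately with an exact Mann-Whitney test to show that the model worked.
3. Report the proportion of each group scoring 2 or more, with confidence intervals. Ideally, take that threshold from your protocol or earlier studies.
4. Plot score against ELISA titer and against viral load, colored by dose, and calculate Spearman correlations among vaccinated animals. Give undetectable loads the same low value. Treat these as exploratory, since dose alone can drive a pooled correlation.

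If the cohorts differ, use the van Elteren test, which is essentially Mann-Whitney stratified by cohort. With group and cohort as factors, subset to two groups and run wilcox_test(score ~ group | cohort, data = d, distribution = "exact") from R's coin package for a closely related stratified test, then apply Holm's correction. Ordinal regression is the fuller alternative, but 40 animals won't support many predictors, and all-zero groups can break it. If a group appeared in only one cohort, compare it only with that cohort's controls.

The scatter at the lowest dose may be your most important result, so keep every animal. If the high scorers have modest titers, breakthrough virus and worse alveolitis than mocks, that suggests enhancement with partial immunity. If they have no titer and resemble mocks, the vaccine probably didn't take. If they share a cohort, check dosing and staining records.

With eight per group, a nonsignificant result doesn't establish safety: even zero affected animals is compatible with a true rate of about 37%.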